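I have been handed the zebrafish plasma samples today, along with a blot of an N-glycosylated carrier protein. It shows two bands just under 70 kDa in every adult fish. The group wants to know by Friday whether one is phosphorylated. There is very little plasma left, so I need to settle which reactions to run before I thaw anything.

I should include PNGase F followed by phosphatase, and read that against PNGase F alone. With mock and phosphatase-only tubes, that makes four, all denatured and incubated alike.

Dropping the combination would save plasma, but both single digests could leave a phosphate-dependent pair standing. The sugars might bury the phosphate or blur its effect, and a working control wouldn't warn me. I don't know whether endogenous fish proteins behave this way. If adding phosphatase merges the pair, I'll check signal recovery and try inactivated enzyme before reporting probable phosphorylation.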